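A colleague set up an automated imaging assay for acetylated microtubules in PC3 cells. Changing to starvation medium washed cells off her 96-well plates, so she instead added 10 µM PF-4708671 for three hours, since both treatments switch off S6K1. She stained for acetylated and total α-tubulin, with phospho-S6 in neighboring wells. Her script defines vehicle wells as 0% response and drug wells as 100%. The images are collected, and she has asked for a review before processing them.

The drug wells should not define a full stress response. They may well be dimmer than vehicle, which would invert the scale and score real increases as negative.

Starvation that suppresses mTORC1 leaves S6K1 inactive and dephosphorylated at Thr389. PF-4708671 stops catalysis but increases phosphorylation at that site, a state reported to favor the nucleus. If dephosphorylated, cytoplasmic S6K1 supports tubulin acetylation, as the working model holds, the drug removes the form that stress supplies. Phospho-S6 staining falls either way and cannot reveal the difference.

I recommend these revisions.

1. Tabulate each treatment's effects on S6K1 amount, activity, phosphorylation and location. Do not assume one can replace another unless all four agree.
2. Restore starvation as the stress control, using gentler medium changes.
3. Give the drug its own three-hour dose series and a time course at 10 µM, each with matched vehicle.
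4. Lyse parallel wells and blot for phospho-Thr389, S6K1, phospho-S6, S6, acetylated tubulin and α-tubulin. Use phospho-S6 to confirm inhibition.
5. Divide background-corrected acetylated tubulin intensity by total tubulin intensity for each cell, average by well, and divide by the matched control value. Allow values below one.
6. Look for higher phospho-Thr389 and lower acetylation with drug, and the reverse with starvation.
7. Include S6K1 depletion and re-expression, remembering that S6K2 can compensate. The drug should resemble depletion.

Evidence for the decrease is limited to immunoblots in one prostate cancer line, so she should establish its size in her own images and confirm it in the lysates. A decrease could also reflect a need for catalysis or an off-target action. Any mechanistic claim would need drug treatment of S6K1-deficient cells, nuclear and cytoplasmic S6K1 measurements, and rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants.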